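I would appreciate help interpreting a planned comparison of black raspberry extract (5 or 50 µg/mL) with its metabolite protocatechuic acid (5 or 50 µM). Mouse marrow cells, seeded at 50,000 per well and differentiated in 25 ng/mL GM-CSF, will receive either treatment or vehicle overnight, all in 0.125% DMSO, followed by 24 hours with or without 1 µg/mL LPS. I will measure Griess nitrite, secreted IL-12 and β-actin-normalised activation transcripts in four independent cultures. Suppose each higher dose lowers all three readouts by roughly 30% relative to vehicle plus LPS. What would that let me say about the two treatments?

The first alternative to consider is cell loss, since 30% fewer cells could give 30% less nitrite and IL-12. However, 0.125% DMSO is well tolerated and matched across groups, and both 50 µg/mL berry extract and 50 µM protocatechuic acid are modest exposures, unlikely to kill that many cells. Simple cell loss also would not lower transcripts relative to β-actin. A parallel viability stain would document this, but I would not expect it to change the reading.

Polyphenols can also scavenge nitric oxide or disturb Griess colour development. That might contribute to the nitrite decrease, but it cannot explain the matching falls in IL-12 and mRNA.

You could therefore say that both treatments, at their higher doses, modestly dampen LPS-induced activation of GM-CSF-derived marrow cells, with the untreated and treated no-LPS wells showing any baseline effect. Protocatechuic acid alone is sufficient to produce an effect resembling the extract's. That does not establish equal potency or show that it mediates the extract's action: 50 µM is about 7.7 µg/mL, probably far more than 50 µg/mL of this mixture would supply in culture. The result would make it a plausible contributor to the berry's activity.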